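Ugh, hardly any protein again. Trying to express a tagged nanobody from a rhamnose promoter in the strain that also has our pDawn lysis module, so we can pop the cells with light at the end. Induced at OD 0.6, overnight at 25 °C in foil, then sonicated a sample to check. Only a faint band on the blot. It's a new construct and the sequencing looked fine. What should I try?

My best bet is that the nanobody is folding poorly and being lost to the pellet or degraded, with premature lysis next on the list. One small experiment should separate the causes. Induce it in your strain and in the same host without pDawn, record OD at induction and harvest, and blot whole cells, soluble fraction, pellet and TCA-precipitated medium beside a tagged positive control.

1. If it's mostly in the pellet, drop to 18 to 20 °C and use less rhamnose. Nanobodies have a disulfide that doesn't form well in ordinary cytoplasm, so add a PelB leader if there isn't one, or use SHuffle cells. An MBP or SUMO fusion is a good fallback.
2. If the OD stalls or falls, or the culture turns stringy, the lysis module is probably leaking. Keep plates and starters dark too, since foil from induction onwards won't undo earlier exposure, and use fresh transformants. Persistent leak calls for a weaker ribosome binding site on the lysis gene. Protein in the medium supports this, although periplasmic nanobodies also escape overnight on their own. If the strain without pDawn does much better but you see no lysis, the lambda cI that pDawn makes in the dark might be lowering expression. That's a long shot for a rhamnose promoter, but you can check by comparing pDawn with its cI-free counterpart pDusk, both without the lysis gene.
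3. If it's faint in every fraction in both strains, look at induction. Glucose represses the rhamnose promoter, so leave it out, and try 0.05, 0.2 and 0.5% L-rhamnose. Hosts that metabolise rhamnose can use it up overnight, so sample at four hours too. A stronger early band suggests depletion or degradation, and you can simply harvest then. Running GFP from the same vector tests induction directly.
4. If the positive control is faint as well, fix the blot. A 15 kDa protein can pass through the membrane, so use 0.2 µm PVDF and a shorter transfer, and run a Coomassie gel alongside.

If you need protein soon, a PelB construct in BL21(DE3) with a T7 promoter, 0.1 to 0.5 mM IPTG overnight at 20 to 25 °C, and osmotic shock extraction is a dependable route.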